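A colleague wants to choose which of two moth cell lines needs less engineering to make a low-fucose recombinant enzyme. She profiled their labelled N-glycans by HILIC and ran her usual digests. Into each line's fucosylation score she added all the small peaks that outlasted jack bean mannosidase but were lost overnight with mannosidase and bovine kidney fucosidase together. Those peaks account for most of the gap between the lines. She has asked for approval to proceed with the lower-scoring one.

Defer the choice until those peaks have had a separate β-N-acetylglucosaminidase digest and mass analysis. That enzyme can contaminate kidney fucosidase at up to about 0.2%, and overnight it may expose GlcNAc-capped glycans to mannosidase. Her ranking could therefore reflect terminal GlcNAc, although these traces cannot prove it. For both lines, she should see which peaks glucosaminidase alone shifts, then use their masses to distinguish fucose (146.06 Da) from GlcNAc (203.08 Da), allowing for both. She should rescore using only confirmed fucosylated peaks, with areas from undigested profiles, and then choose.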